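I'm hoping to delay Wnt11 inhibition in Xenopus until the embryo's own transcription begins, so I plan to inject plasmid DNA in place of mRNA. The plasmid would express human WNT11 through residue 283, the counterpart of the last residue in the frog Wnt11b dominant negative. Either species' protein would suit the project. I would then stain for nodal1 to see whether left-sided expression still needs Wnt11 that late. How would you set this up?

Put the 282-residue frog inhibitor in your plasmid. With mRNA delivery in Xenopus, human 283 is weak, and cutting 12 residues earlier helps the human protein but hurts the frog one. If that weakness carries over to DNA, normal nodal1 could falsely suggest that Wnt11 is no longer needed. Even human 271 reduces nodal1 less than the frog inhibitor when these embryos receive plasmids.

Inject equal doses of inhibitor, full-length and empty plasmids into separate groups. Record left, right, bilateral and absent staining, and attribute to inhibition only the changes that differ from full-length overexpression.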